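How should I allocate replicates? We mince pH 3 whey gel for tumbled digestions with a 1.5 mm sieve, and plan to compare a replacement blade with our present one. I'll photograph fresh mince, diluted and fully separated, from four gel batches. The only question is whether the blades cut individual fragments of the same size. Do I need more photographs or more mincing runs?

Best answer: Separating particles before sizing them discards any information about how they associate. That matters when the outcome depends on groups of particles. With this sticky gel, clumps probably survive tumbling and stay on the sieve, so anyone explaining passage should image undisturbed digesta first.

Your question, though, is about the pieces that a blade cuts. They may well clump afterwards, but that cannot change the size at which they were cut, and dispersed images measure exactly what you want.

Go ahead, and spend your effort on mincing runs. Split each batch between the blades, randomise their order, and disperse every sample identically. Calculate one area-weighted median diameter per run, and compare the blades within batches. Extra photographs sharpen each estimate, but aren't independent replicates.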